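A worm biochemist naturally assumes that a gentle spin removes only debris. Without detergent, however, it also pellets membranes and the proteins riding on them, which then seem depleted.

Someone digesting early rhesus placenta similarly assumes that the tissue remaining after a few rounds is mostly connective. It still holds the richest supply of the desired epithelial cells. The mechanisms differ, but each worker has called a fraction waste without measuring it.

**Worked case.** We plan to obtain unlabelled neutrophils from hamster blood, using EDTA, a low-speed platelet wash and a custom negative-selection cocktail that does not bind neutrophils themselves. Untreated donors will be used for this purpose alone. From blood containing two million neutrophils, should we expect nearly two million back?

This plan also has an unmeasured discard, into which a target can be carried by its neighbours. The beads correspond to the pellet or leftover tissue, and adherent platelets could drag neutrophils there as membranes drag proteins. Yield may therefore fall short despite the cocktail's specificity.

The grounds come from mice, whose neutrophils often bear platelets and are recovered less well, probably for this reason. Depleting donor platelets, with about 2 µg/g intravenous anti-GPIbα hours before bleeding, may double or triple mouse yields, though data are few. For hamsters, first count total and platelet-bearing neutrophils on both sides of selection. If the latter are frequent and lost, pilot approved depletion with a hamster-reactive reagent, seeking over 90% fewer platelets and improved recovery of unactivated cells.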